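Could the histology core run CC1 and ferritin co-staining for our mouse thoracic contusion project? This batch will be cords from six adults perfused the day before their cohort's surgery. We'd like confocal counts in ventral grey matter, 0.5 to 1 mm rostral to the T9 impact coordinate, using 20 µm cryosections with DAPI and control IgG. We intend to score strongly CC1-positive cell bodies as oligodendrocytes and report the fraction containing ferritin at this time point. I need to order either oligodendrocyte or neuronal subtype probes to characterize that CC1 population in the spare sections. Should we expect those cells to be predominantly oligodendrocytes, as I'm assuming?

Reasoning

The main reason to doubt CC1 in a contusion project is that injury can change which cells stain. The antibody recognizes Quaking 7, which is abundant in mature oligodendrocytes but not exclusive to them, so reactive tissue can complicate identification. These six animals, however, are perfused before any surgery. The T9 coordinate is only an anatomical landmark, and tissue 0.5 to 1 mm rostral to it is normal cord, without injury-induced gliosis, neuronal stress or hemorrhage.

The next consideration is whether oligodendrocytes are so scarce in ventral grey matter that modest staining of other cells could outnumber them. They are less dense than in white matter, but the ventral horn contains many myelinated axons, and its oligodendrocyte numbers are of the same order as those of its neurons or astrocytes. A large share of those other cells would have to stain strongly to overturn the majority. In healthy adult cord their CC1 signal is generally weak or absent, and the scoring already requires bright cell bodies.

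Ferritin also occurs in microglia and some neurons, but it is being measured within the CC1 population and does not define it. A 20 µm section can stack two cell bodies of about 8 to 10 µm, yet confocal planes around 1 µm thick, together with DAPI, should separate them. If the usual mouse CC1 antibody is used, endogenous IgG background should be low after perfusion with an intact barrier, and the control IgG will show what remains.

The strongly CC1-positive cells are very likely to be predominantly oligodendrocytes. The co-staining can go ahead as proposed, and oligodendrocyte subtype probes are the ones to order.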